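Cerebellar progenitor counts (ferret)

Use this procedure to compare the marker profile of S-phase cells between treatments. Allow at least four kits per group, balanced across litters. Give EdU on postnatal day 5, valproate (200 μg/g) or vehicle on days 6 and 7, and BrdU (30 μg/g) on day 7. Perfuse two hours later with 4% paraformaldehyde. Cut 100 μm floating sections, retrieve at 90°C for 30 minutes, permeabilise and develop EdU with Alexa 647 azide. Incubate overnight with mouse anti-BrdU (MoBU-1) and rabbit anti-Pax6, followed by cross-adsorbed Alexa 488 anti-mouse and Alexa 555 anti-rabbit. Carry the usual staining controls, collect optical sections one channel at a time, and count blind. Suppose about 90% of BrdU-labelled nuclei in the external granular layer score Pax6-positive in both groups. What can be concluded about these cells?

Let's start with what gets labelled. A BrdU injection is available for roughly an hour or two, while S phase lasts several hours and a whole cycle roughly a day. At two hours, then, we are seeing cells in S phase or just into G2, with almost no time to divide and differentiate. The EdU given 48 hours earlier will remain in some nuclei, but MoBU-1 discriminates well against it, so it should not inflate our BrdU count.

Could the overlap with Pax6 be manufactured by cross-reaction or bleed-through? To explain 90%, stray signal would have to rival real Pax6 staining in nearly every BrdU nucleus. We have different host species, cross-adsorbed secondaries and sequential acquisition, so we would expect leakage of roughly a few percent of the signal at most, and the staining controls would expose anything larger. We should also see abundant Pax6-positive, BrdU-negative nuclei, because only a minority of this layer, perhaps a fifth to a third, is in S phase at once.

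Next we can set section thickness against antibody reach. Overnight, antibodies may penetrate only a few tens of micrometres from each face of a 100 μm section, so the centre could stain weakly. However, both markers rely on antibodies, and we only score nuclei that anti-BrdU has reached. Unequal penetration might cost us a few Pax6 positives, but it would not create them, and counting at matched, well-stained depths handles it.

We can therefore conclude that most S-phase cells in the day 7 external granular layer express Pax6, as expected of proliferating granule cell precursors, and that valproate has not detectably changed that proportion. The remaining 10% need not be another lineage, since some will fall below threshold. Whether valproate changes the number of dividing precursors is a separate question, which we would answer from BrdU counts per length of layer.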